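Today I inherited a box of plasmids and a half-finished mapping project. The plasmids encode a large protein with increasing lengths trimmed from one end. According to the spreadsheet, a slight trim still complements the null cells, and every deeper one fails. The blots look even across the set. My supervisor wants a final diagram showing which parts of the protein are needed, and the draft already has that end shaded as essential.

Before I keep that shading, I need to know whether anyone removed the whole region. If every failed cut lands within a fold, every product carries a broken piece that might misfold, send the protein elsewhere or inhibit it. Their agreement would then tell me little, and even blots say nothing about folding. A still shorter protein might work.

First I will locate the region's boundary using structure predictions and conservation, and draw the existing cuts against it.

Next comes the experiment the diagram depends on, which is expressing the rest of the protein with none of that region attached. I could misjudge the boundary, so I will choose three neighboring endpoints. I will also trim from the opposite end, so that each half gets tested alone.

My assay must distinguish faint complementation from none. I will subtract the null value from each reading, divide by wild type minus null, and multiply by 100. Then I will graph those percentages by cut position and look for a trough followed by a rise. Constructs in the wrong compartment stay in the assay, because mislocalized protein can still provide function.

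Any rise needs confirming in independent isolates. I will also put the inactive versions into cells with the wild-type protein. If they suppress it, that suggests dominant interference. If they don't, a remnant could still be harming its own molecule.

If the clean deletion works, I will label the region dispensable in these cells and state how much activity was lost. It could still matter in an animal. If all three fail at normal abundance, particularly with partner binding intact, the shading stays and I will follow up with short alanine substitutions at conserved sites in the full-length protein. I don't know the odds of recovery, so for now the label reads "unresolved."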